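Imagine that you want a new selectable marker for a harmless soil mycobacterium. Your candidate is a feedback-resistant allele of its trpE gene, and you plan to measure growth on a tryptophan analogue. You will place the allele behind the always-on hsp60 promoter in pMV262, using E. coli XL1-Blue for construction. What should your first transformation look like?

Make it small, and save most of the ligation. In E. coli DH5α, feedback-resistant mycobacterial trpE variants Ser67Ala and His170Asn consistently fail to clone behind this promoter in pMV262, yet direct electroporation into M. bovis BCG delivers correct clones. Neither outcome is assured in your organisms, but a similar failure would make you discard your marker prematurely.

So run wild-type, variant and vector-only ligations through one cell batch, and sequence promoters and inserts. If the variant is intact, carry on. If both genes fail, troubleshoot. If only wild type clones, try electroporating the saved ligation into your mycobacterium.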